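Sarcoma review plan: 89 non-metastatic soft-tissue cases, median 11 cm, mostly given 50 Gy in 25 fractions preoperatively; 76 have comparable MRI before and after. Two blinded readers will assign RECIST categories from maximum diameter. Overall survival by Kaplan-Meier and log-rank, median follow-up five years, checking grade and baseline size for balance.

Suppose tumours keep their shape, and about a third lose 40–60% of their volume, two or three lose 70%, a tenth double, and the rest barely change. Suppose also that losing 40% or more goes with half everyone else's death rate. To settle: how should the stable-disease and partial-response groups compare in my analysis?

My concern is that the survival benefit follows volume, while RECIST follows diameter. With shape preserved, diameter scales as the cube root of volume, so the 30% reduction needed for partial response requires about 66% volume loss.

Losing 40–60% of volume shortens the diameter by only 16–26%, which leaves those 25 or so patients in stable disease. Losing 70% shortens it by 33%, just qualifying as partial response. Doubling lengthens it by 26%, which is progression. From 76 patients, I therefore get two or three partial responses, about eight progressions and about 65 stable cases.

Nearly 40% of the stable group then has the same halved death rate as the partial responders. Its average hazard is roughly 0.8 times that of non-shrinkers, so the underlying hazard ratio for partial response against stable disease is about 0.6. With perhaps zero or one death among the partial responders, I couldn't detect that.

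I'd expect no demonstrable survival difference, with an erratic partial-response curve and a very wide confidence interval, even though shrinkage really is prognostic. I'd keep RECIST for description and prespecify an analysis of volume change, both continuous and split at 40% loss, which compares about 28 patients with 48.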